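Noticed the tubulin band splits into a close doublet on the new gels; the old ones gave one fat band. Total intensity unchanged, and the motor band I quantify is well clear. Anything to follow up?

No, this is almost certainly alpha and beta tubulin resolving. They have nearly the same mass, and their separation depends on gel composition, pH and even the grade of SDS, so new gels can easily turn one fat band into two. Unchanged total intensity fits that, and my motor band is clear of both, so its quantification stands.

I'll box both tubulin bands together whenever I check pelleting or normalize loading, use the same background subtraction across lanes, and note the gel type and running buffer in my notebook.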